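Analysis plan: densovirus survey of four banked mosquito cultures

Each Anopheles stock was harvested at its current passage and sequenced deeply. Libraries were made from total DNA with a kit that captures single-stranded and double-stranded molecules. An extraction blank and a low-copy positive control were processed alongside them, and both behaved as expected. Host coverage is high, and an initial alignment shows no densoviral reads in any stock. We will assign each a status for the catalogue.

We will confirm the alignments against a densovirus reference panel and list stocks without matches as "densovirus not detected by DNA sequencing," stating the depth and passage. An empty result would leave status undetermined if it came from small RNAs, since infected cells do not always process a virus into such fragments. These libraries sample DNA, so viral genomes enter them whatever the host's silencing pathways do. With the controls satisfied, this is already a direct test, and the negative calls will stand within its detection limit without a further assay.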